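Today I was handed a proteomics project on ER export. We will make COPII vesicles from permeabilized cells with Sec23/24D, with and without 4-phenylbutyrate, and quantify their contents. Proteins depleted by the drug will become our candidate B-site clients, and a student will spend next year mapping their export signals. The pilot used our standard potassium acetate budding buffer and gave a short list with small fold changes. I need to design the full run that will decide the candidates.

The student's year depends on the contrast between an available site and a blocked one. Our buffer may narrow that contrast, because acetate binds the same B-site arginines as export-signal carboxylates and the drug. Real clients could be poorly captured in the control and then barely change with treatment. More replicates would not remove that bias.

I will switch to 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. The final membrane wash and resuspension will use it, the coat stocks will go into chloride, and NaCl will balance the sodium added with the drug.

Sec24D L750W will show what full blockade looks like. For each protein, I will divide its treated/control ratio by the mean ratio of syntaxin 5, membrin, Erv46 and Rer1, provided that they track together. Otherwise, lower vesicle yield would create false clients.

How much acetate affects budding is unsettled, so I will first blot p24 from both buffers at equal ionic strength, with and without drug. Until then, absence from the pilot list excludes nothing.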